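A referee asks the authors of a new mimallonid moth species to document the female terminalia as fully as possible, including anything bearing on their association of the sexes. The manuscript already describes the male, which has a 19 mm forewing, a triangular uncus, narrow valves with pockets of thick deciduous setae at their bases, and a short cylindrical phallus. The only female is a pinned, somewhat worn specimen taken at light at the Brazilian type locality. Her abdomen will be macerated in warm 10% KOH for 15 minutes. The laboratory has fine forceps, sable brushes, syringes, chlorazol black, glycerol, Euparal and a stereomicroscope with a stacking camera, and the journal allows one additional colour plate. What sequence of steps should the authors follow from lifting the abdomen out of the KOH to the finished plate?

The usual next step would be to brush the abdomen clean and flush the bursa, but the male's deciduous setae give reason to pause. During copulation the valve bases press against the female's terminalia, where detachable setae could lodge around the ostium or enter the ductus. A worn female has probably had time to mate, and setae, being cuticle, would survive 15 minutes in KOH. She may therefore carry part of her mate, looking just like the debris that brushes and syringes remove. Since capture at the type locality is only circumstantial evidence, this could be the best morphological support for the association.

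Stray scales from the light sheet or her own vestiture could mislead, but thick setae seated within the tract can be distinguished by position and direct comparison. The short phallus is less promising, because a compatible ductus could occur in several congeners. Overmaceration is unlikely in so brief a treatment of a stout abdomen. Chlorazol black could obscure natural colour and a coverslip could distort the sterigma, but both can simply wait until the photographs they would compromise are taken.

Transfer of setae is only a possibility, yet looking costs minutes and cleaning is irreversible, so the following order can be recommended with confidence.

The abdomen should go into a clean dish of water for a gentle rinse. Before any brushing, flushing or staining, the ostium, sterigma and adjoining folds should be examined and photographed. The pelt is then opened laterally, and the ductus and corpus bursae are inspected through their walls. Any lodged setae are photographed in place, sampled and compared with the male's at equal magnification, with the samples and any bursal contents retained in a labelled glycerol microvial. Only then are the terminalia freed, cleaned, lightly stained and stacked unflattened in glycerol in ventral, dorsal and lateral views. Dehydration and mounting in Euparal come last.

The plate should show those views and the entire bursa with scale bars, adding any setae in place and beside the male's. A match should be described as supporting the association, while absence would not count against it.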